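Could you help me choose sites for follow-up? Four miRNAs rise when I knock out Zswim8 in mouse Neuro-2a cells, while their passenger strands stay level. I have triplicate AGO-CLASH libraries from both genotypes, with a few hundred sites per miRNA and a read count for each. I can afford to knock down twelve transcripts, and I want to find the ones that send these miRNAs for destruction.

Spend your twelve slots on the strongest conserved 3′ pairing. Degradation usually depends on that pairing changing AGO's shape, whereas read counts follow expression, binding and ligation efficiency. A real trigger may therefore have few reads, so keep your count threshold low.

Add about 10 nucleotides upstream of each peak and predict the duplex. Retain UTR and noncoding RNA sites that have a perfect seed match, no more than seven mismatches in a row after it, and at least six contiguous pairs in the miRNA's final 13 nucleotides. The seed match and the 3′-paired stretch must each have a positive vertebrate phyloP score.

Now give RNAhybrid each target with only the miRNA's 3′ region, and choose the three most negative energies per miRNA among expressed transcripts. Use CRISPR interference to look for two guides that raise the miRNA but not its passenger, then delete promising sites with and without ZSWIM8.

This ranking has not worked equally well in every lab, so see whether known triggers in your libraries come near the top before ordering guides.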